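Why might a signal outlast the removal of its supposed source?

Activated immune cells called dendritic cells keep the growth regulator mTORC1 running when galactose replaces glucose. Increased respiration makes up the energy that glycolysis no longer provides, concealing the regulator's real sensitivity to glucose shortage.

A plant immune receptor can go on capturing its original target after its recognition domain is exchanged. Other parts of the receptor sustain the association, so a successful redesign looks unsuccessful. Both assays conceal a second way of producing the result.

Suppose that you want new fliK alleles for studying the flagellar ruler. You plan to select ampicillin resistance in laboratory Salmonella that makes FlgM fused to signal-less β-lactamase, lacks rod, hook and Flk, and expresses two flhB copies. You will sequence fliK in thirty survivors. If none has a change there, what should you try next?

Match the parts first.

| Case | Removed | Still seen | Alternative |
|---|---|---|---|
| Dendritic cell | Glucose | Growth signal | Respiration |
| Receptor | Original domain | Association | Remaining protein |
| Selection | Common flhB mutants | Resistance | Other ways into the periplasm |

Other mutants can crowd out yours, wrongly suggesting that fliK cannot yield such alleles. Because these alternatives are mutations, you can sort them and mask some in turn.

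Expect that about half may be secY (prl) mutants, moving the unchanged reporter through Sec. Much of the rest can have partial pore defects, especially in fliQ, that allow normal FliK to switch export with nothing to measure.

Delete fliP in each isolate and set aside those still resistant. Sequence fliQ, fliP and fliR in the others. If one allele recurs independently and proves recessive, supply that wild-type gene alongside the extra flhB. Then reselect from ten or more cultures, repeating the fliP test before sequencing fliK.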